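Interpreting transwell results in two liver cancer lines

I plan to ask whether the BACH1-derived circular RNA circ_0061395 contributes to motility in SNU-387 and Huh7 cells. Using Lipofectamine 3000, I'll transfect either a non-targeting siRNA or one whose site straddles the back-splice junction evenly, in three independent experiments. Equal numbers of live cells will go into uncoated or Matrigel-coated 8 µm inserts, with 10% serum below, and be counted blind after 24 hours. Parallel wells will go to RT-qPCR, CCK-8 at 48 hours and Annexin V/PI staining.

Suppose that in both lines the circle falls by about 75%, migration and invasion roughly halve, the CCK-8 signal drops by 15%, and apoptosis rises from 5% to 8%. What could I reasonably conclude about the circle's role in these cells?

The circle shares its exonic sequence with linear BACH1 mRNA, and BACH1 itself can promote motility, so unintended silencing of the linear transcript deserves consideration. However, an siRNA centred on the back-splice junction offers that transcript only about ten contiguous matching bases at either site. Efficient Argonaute cleavage requires pairing through the seed and beyond the centre of the guide, which neither half provides. A loss of BACH1 large enough to halve migration is therefore unlikely, and linear-specific primers can confirm this in the RNA already being collected.

A second possibility is that fewer cells cross because fewer survive or divide. Equal numbers of live cells are loaded, and the rise in apoptosis lowers the surviving fraction only from 95% to 92%. The CCK-8 deficit is 15% at 48 hours, whereas the transwell assay lasts 24. Even applying the whole deficit gives 0.50 divided by 0.85, or roughly 0.59 of control, leaving about a 40% reduction in movement.

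Seed-mediated repression of unrelated transcripts remains possible with any single siRNA, and it could recur in both lines. Nothing in these results points to it, although a second junction siRNA with a shifted seed, or a rescue, would make the attribution firmer.

The reasonable conclusion is that circ_0061395 supports motility in both SNU-387 and Huh7 cells: depleting it by about 75% roughly halves transwell passage, far more than the small changes in growth and survival can explain. Because invasion and migration fall by similar amounts, the invasion result may simply reflect reduced movement and does not establish a separate role in matrix degradation.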